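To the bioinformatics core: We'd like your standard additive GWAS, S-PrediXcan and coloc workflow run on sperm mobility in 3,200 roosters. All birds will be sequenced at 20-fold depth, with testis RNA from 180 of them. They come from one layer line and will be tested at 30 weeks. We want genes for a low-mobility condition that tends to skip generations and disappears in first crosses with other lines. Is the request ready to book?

Thank you for the details. We would normally ask about imputation accuracy, but sequencing every bird at that depth removes the need.

One default in our workflow may not suit you: it treats one dose of a cause as producing half the effect of two. If a single dose is silent, much of the real difference between groups gets counted as noise. A condition that skips generations and vanishes on crossing suggests that your heterozygotes are unaffected. If so, an allele at frequency 0.15 would deliver only about a quarter of its potential chi-square, and we might report no candidate at a locus that really matters. We can't establish the inheritance from your description, but comparing scans should show it.

Please amend the request to include three mixed-model scans, coded 0/1/2, 1/0/0 and 0/0/1. We'll merge the last two by taking the lower P value at each variant and orienting effects to the alternate allele. For loci that are stronger in the merged scan, we'll give its full statistics to S-PrediXcan and coloc, for splicing as well as expression. The dosage-trained models needn't be rebuilt, since a carrier can have altered transcripts and perfectly good sperm.

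We're borrowing this approximation from bulls, and choosing between codings makes P values optimistic. We'll therefore check inflation outside the peaks, set windows from your line's linkage disequilibrium, and require PP.H4 above 0.8. For each candidate, we'll also plot mobility and the RNA measurement by genotype to check inheritance and direction.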